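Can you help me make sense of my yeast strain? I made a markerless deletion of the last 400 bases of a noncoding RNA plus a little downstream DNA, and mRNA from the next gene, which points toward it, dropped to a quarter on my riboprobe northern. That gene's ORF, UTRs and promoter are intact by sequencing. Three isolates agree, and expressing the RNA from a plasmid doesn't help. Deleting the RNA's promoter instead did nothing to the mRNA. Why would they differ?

My best bet is that you removed the noncoding RNA's terminator, so polymerase now runs into the convergent gene and interferes with its transcription. The promoter deletion simply stops transcription, which the neighbor doesn't mind. That also explains why the plasmid can't rescue.

The other good candidate is that you clipped something the mRNA needs for 3' end formation. Convergent yeast genes often share a short terminator region, and sequence just beyond the annotated UTR can matter.

Run a northern with a riboprobe that detects RNA antisense to the neighbor's ORF, comparing wild type and both deletions. Readthrough should give a new band or smear only in the 3' deletion, also visible with a probe for the remaining noncoding RNA. These transcripts can be unstable, so repeat in an rrp6 or xrn1 deletion before trusting a blank.

The decisive experiment is to delete the RNA's promoter in your 3' deletion strain. If the mRNA recovers, it's interference, and inserting a short terminator such as CYC1 at the junction, oriented to stop the noncoding RNA, should fix it. If it stays low, map the mRNA's end by 3' RACE and restore the downstream DNA.

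Meanwhile, use the promoter deletion as your loss-of-function allele, provided the RNA is really gone.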